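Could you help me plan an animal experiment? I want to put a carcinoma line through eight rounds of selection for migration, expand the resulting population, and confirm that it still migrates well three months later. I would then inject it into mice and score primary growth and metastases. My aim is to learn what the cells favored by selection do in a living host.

Start by finding a marker, such as DNA content if ploidy differs, that separates the enriched cells from those genetically like your starting line. Measure their proportions in the injected suspension, then in each primary and metastasis, leaving out host cells. Scoring lesions alone is insufficient, because a line can keep its trait for months while leftover parental-like cells make nearly all its tumors. In such cases the enriched cells might form tumors poorly, or their neighbors might outcompete them. Get the marker working before you inject, and assign each lesion only to the populations it contains.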